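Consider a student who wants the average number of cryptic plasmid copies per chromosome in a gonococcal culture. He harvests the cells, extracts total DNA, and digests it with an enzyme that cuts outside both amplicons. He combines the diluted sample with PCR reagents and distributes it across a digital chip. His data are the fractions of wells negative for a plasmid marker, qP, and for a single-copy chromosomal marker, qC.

Wells sample whatever particles exist at loading. Intact gonococci can disintegrate in PCR reagents, so counting cells requires confining them before adding the mix. Here extraction has already freed the molecules, and ordinary premixing is correct.

Molecules distributed independently at a mean of λ per well follow a Poisson distribution, leaving a fraction q = exp(−λ) without that marker. Hence λ = −ln(q). Both markers share the same volume and dilution, which cancel on division. The number of plasmids per chromosome in the extract is therefore ln(qP)/ln(qC).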